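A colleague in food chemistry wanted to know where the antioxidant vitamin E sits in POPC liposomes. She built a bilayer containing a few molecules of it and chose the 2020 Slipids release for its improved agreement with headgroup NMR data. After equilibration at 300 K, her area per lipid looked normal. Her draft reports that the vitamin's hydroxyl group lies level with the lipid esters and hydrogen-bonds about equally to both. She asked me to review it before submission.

Choosing the best headgroup fit and confirming the area is customary, but neither tests the esters she measures against. In POPC, the 2020 release brings both esters to one depth, although sn-1 should lie deeper, and makes the sn-1 order error roughly fourfold larger. The area barely responds. Her evenly shared hydrogen bonds could therefore come from the lipid model.

I recommend running vitamin-free bilayers with original and 2020 Slipids under identical settings, followed by these checks.

1. Compute S = ⟨3cos²θ − 1⟩/2 for every hydrogen, with θ between the C–H bond and the bilayer normal. Average absolute deviations from NMR separately for headgroup plus glycerol, sn-1 and sn-2.
2. At sn-1 C2 and C3, flag hydrogens on one carbon that differ by more than 0.02.
3. Measure mean ester distances from the bilayer center. Require |z(sn-2)| − |z(sn-1)| to be positive beyond its block-averaged uncertainty.

These checks should favor the original, although its glycerol contacts remain uncertain. The evidence is narrow and does not cover solute behavior, so she should repeat the vitamin simulation with both before claiming equal bonding.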